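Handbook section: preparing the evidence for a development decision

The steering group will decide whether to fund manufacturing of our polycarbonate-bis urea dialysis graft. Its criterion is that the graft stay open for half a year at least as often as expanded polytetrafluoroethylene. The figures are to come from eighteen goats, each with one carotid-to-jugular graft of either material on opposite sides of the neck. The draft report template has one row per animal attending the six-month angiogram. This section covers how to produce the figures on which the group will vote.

1. Follow the first few goats well beyond four weeks before operating on the others. Some goats given this pair of grafts develop narrowing in both jugulars, with brain swelling, and require euthanasia in about that time. The picture differs from one laboratory to another, so we need our own check before committing all eighteen.

2. Before any surgery, fix neurological humane endpoints with the veterinarian. Pressure to obtain a six-month figure must never prolong suffering.

3. Document narrowing and flow in both jugulars by Doppler, preoperatively and once a week. Look closely near the graft-to-vein junctions, where narrowing arises with both materials.

4. Inspect every goat daily for head swelling, dullness, head pressing, poor balance, blindness and seizures. Continue when the veins are clear, because impaired drainage is only the leading explanation, and rerouted arterial blood could also injure the brain.

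5. Treat any such sign, or narrowing on both sides, as a veterinary emergency. A freely flowing graft does not show that the goat is safe.

6. After such a finding, try one graft in each remaining goat, with material and side randomized and the other jugular untouched. Tell the steering group that this sacrifices pairing and doubles the animals per graft. Maintain all checks, as the change has yet to prove protective.

7. If bilateral grafting cannot be avoided, enroll n/(1 − p) goats, where n is the number required at six months and p is the fraction lost in our hands. Otherwise the vote may rest on too few animals.

8. Give every implanted goat a row in the report. After an early death, examine the brain, jugulars and junctions, and enter each graft's state and the date. Listing only angiogram attendees can inflate patency and steer the funding wrongly.

9. If the first goats stay healthy and drain well, complete the paired series. A small group can miss the problem, so apply steps 3 to 5 to every animal through to the end.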